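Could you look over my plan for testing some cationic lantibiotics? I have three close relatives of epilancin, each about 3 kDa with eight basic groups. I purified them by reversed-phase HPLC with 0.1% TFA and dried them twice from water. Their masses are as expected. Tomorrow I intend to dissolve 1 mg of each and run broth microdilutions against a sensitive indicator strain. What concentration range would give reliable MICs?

Use twofold steps from 20 to about 0.01 µM, but postpone the plates for four or five days. Your peptides are still trifluoroacetate salts, which drying from water does not change and a correct mass does not rule out. In this family, that counterion can raise MICs substantially at levels that do nothing to growth on their own.

1. Hold back a little of each powder.
2. Dissolve the remainder in 2 mM HCl at 3 mL per mg, roughly two equivalents for your compounds. Much stronger acid can damage them.
3. Snap-freeze and lyophilize overnight to carry off the released TFA.
4. Perform steps 2 and 3 at least three times in total, treating all three peptides alike. This is the part that matters most.
5. Now prepare stocks in sterile water, determine their concentrations and recheck the masses.

The benefit is known for epilancin 15X, but its exact size and mechanism are unsettled. Assay your held-back powders beside the chloride salts, with replicates and matched molarity, to see how yours respond.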